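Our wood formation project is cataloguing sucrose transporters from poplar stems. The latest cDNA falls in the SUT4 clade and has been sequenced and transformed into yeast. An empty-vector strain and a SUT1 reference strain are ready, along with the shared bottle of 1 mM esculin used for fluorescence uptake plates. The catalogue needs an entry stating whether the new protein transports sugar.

1. Prepare fresh esculin at 1, 2, 4 and 8 mM in 25 mM phosphate buffer, pH 5, and check that it stays dissolved. SUT4 proteins tend to have low affinity, so the shared bottle could make an active one look exactly like the empty vector.
2. Pair every concentration with its own vector control, because extra dye can also raise nonspecific fluorescence. The high-affinity reference cannot show whether the poplar protein has enough substrate.
3. Shake cells in 200 µL for an hour at 30 °C, then wash twice to remove external dye.
4. Measure fluorescence per OD600 at 367 nm excitation and 454 nm emission. Keep a concentration that separates the strains on repeated days. This check matters because 8 mM comes from limited work on potato, and experience elsewhere is mixed.
5. Challenge uptake with 20 mM sucrose. A specific signal should drop further than with glucose or sorbitol.
6. Enter a persistent negative as unresolved pending a radiolabelled sucrose assay. The protein might reject esculin or never reach the plasma membrane.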